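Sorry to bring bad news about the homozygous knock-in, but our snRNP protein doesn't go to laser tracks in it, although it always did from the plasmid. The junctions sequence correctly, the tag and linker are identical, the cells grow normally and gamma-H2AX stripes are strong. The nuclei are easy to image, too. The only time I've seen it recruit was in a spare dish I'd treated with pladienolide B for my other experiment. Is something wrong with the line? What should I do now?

Your line is probably fine, and it may be giving you the more truthful result. At endogenous levels, most of the protein is assembled into snRNPs and busy splicing, leaving little free to reach a track. A plasmid supplies an unassembled surplus that can recruit readily. Pladienolide B disrupts spliceosome assembly and could free up snRNPs, so your spare dish suggests that the tagged protein can recruit when it is available.

That was only one dish, so repeat it first. I'd compare DMSO with 100 nM pladienolide B for one and four hours, using identical laser settings and about 20 nuclei per condition on three days. Image every two to five seconds initially, then out to ten minutes. Measure the track against neighbouring nucleoplasm, avoiding speckles, which the drug enlarges. Look for dips too, since many splicing factors are excluded from damage.

Alongside that, run FRAP on undamaged nucleoplasm, and express the protein in a second colour in the knock-in. Faster recovery after the drug, and recruitment that rises with expression, would support the free pool explanation. You can also try 100 µM DRB for two hours to reduce splicing engagement by another route. If you get tracks, test 1 to 10 µM olaparib for an hour, because such recruitment often depends on PARP.

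To find out what the native protein does, stain parental cells with a validated antibody about two and ten minutes after striping, with and without pladienolide B. If they match the knock-in, carry on with the line. If untreated parental cells show tracks, check the fusion by western blot and co-immunoprecipitation with a snRNP partner, and try a second clone.

Keep the drug as a positive control if it repeats, but report that recruitment as drug-induced, and hold off treating the plasmid result as normal behaviour.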